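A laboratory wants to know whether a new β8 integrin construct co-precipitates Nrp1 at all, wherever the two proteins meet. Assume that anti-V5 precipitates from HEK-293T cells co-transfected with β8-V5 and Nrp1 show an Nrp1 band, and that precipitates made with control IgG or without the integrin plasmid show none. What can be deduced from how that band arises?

Recovered Nrp1 is the sum of same-cell complexes, between-cell complexes, complexes formed after lysis and background.

Separating those terms matters when claiming same-cell binding only. An integrin-only mix can then mislead, because neighbouring Nrp1 appears only when the integrin cells also express Nrp1, judging by unquantified blots of this one pair. That question requires such cells, distinguishable neighbours, and empty-vector and combined-lysate controls.

This question concerns only whether the first three terms together exceed zero. The blank controls show that background is negligible, so they do. Report specific co-precipitation, with no mixing experiment needed.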